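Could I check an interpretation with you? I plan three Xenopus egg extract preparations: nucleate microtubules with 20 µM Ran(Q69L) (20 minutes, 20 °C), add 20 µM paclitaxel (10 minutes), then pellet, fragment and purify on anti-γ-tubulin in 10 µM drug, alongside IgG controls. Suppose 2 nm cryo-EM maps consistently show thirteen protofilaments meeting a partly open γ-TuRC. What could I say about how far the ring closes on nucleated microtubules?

Let's follow a microtubule through the preparation and ask what could hold its ring open. Ran(Q69L) acts upstream by releasing assembly factors from importins, so it defines which nucleation pathway we are studying. Paclitaxel touches the lattice directly, and it can alter lateral contacts and favour different protofilament numbers during assembly. Here, though, it arrives after twenty minutes of nucleation, and we still see the thirteen protofilaments expected of templated growth. Its changes to an existing lattice are a few ångströms per subunit, whereas an opening visible at 2 nm needs spokes displaced by nanometres. It also binds β-tubulin, away from the γ-tubulin interface. Some microtubules could form during the last ten minutes, but they would have to dominate the capped population and have different caps to mislead us.

Next we pellet and fragment. Those forces act mainly on the long polymer, with little load on a small terminal cap. We would expect damage to give lost or variably distorted caps, rather than one recurring shape still seated on its lattice. Keeping 10 µM drug present protects that lattice as free tubulin washes away.

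Then we have the antibody and beads. Could they favour open rings with more accessible epitopes, or pull rings open? The IgG controls only test nonspecific capture. However, each ring offers many copies of γ-tubulin, and the usual antibodies recognise its flexible C-terminal tail. Capture needs just one accessible copy, so selection strong enough to hide a closed majority seems unlikely.

We can therefore say that, in these Ran-nucleated, paclitaxel-stabilised Xenopus microtubules, the predominant γ-TuRC remains only partly closed while capping a thirteen-protofilament lattice. Complete closure is not needed to maintain that end. We can report diameter, pitch and spoke displacements against open and ideally closed models, while leaving room for a closed minority or transient closure during nucleation itself.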